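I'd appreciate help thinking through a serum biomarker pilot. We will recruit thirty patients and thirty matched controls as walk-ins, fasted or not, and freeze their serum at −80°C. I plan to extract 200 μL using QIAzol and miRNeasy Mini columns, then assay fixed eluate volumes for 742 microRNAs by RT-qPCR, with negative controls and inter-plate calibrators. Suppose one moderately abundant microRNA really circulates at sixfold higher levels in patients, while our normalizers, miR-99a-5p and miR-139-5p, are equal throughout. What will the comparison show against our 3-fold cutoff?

Let's put the signal on the Cq scale first. A sixfold increase is about 2.6 cycles and our threefold cutoff is about 1.6, so we would have to lose a full cycle, in patients relative to controls and after normalization, to miss it.

Since our donors are walk-ins, some will have lipid-rich serum after a meal, and we should ask whether that could spoil the extraction. QIAzol denatures lipoproteins and other carriers, the phase separation sends lipids into the organic layer and interphase, and the column washes remove most remaining contaminants. Any residual loss should affect the target and normalizers similarly and cancel. To change our answer, lipids would need to halve the target's recovery selectively, and do so mainly in patients. With both groups recruited the same way, that is unlikely. We might lose a few microRNAs near the detection limit, but a moderately abundant one should be safe.

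We are also loading fixed eluate volumes, so RNA input will vary. However, a sample with half the yield shifts both target and normalizers by one cycle, leaving their difference intact, and we have taken the normalizers to be equal throughout. If the normalized values scatter by roughly one cycle between people, thirty per group gives us a standard error near 0.26 cycles, putting the cutoff almost four standard errors below the true effect.

We should see the microRNA about sixfold higher in patients, with a ΔΔCq near −2.6, comfortably clearing the threefold cutoff. The plan works without requiring donors to fast.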